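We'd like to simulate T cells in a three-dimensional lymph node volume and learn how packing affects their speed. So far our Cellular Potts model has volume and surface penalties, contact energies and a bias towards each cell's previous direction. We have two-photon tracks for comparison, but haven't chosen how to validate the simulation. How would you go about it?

Start with what your rules leave unsaid: fixing an object's size doesn't make it a single object. Propel it into a tight space, and it may get through by separating into bits.

For your T cells, that would exaggerate movement in packed tissue and suggest that crowding assists them. Persistent Potts cells can gain speed with density, apparently by fragmenting and crossing one another, and holding them together can reverse the trend. Whether this affects your three-dimensional model needs testing.

Count connected voxel groups for each cell at every packing level. Next, rerun the series with a connectivity constraint that works in three dimensions, leaving other settings alone. Confirm that a lone cell remains realistically motile. Compare both speed and persistence time with your tracks, distrusting especially a rise in speed alone. Reject any speed-up that disappears when the fragments do.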